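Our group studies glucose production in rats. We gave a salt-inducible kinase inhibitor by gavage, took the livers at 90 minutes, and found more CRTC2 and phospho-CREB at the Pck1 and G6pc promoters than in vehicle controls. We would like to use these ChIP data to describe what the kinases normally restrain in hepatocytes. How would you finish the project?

First find out whether those livers also received a hormone signal. Glucagon drives both CREB phosphorylation and CRTC2 recruitment, so a drug that raised it could generate your whole pattern. Some inhibitors of these kinases can raise parathyroid hormone in mice, although findings conflict. Whether yours raises glucagon in rats is something you must measure.

Assay glucagon, corticosterone and the suppressor insulin from half an hour to a day after gavage, including 90 minutes. Blood glucose cannot stand in for these assays.

Next, find a chemically unrelated inhibitor that leaves the activating hormones steady. Run both compounds beside their vehicles and glucagon, piloting each harvest time because hormone responses can fade quickly. Express normalized promoter signal as treated over vehicle.

Whatever both compounds produce probably reflects kinase inhibition. If phospho-CREB rises only with glucagon and a glucagon-raising compound, it is probably secondary, provided the other compound recruited CRTC2. Confirm with a glucagon receptor antagonist, which should remove the secondary response and spare the direct one.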